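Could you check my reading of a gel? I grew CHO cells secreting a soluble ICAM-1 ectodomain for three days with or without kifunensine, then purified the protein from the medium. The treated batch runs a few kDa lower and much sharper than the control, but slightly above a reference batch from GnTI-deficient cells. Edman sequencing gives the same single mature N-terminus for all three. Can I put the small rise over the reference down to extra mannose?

Yes. A rise like this is ambiguous when a protein sheds its signal sequence slowly, since the uncleaved form adds roughly 2–4 kDa, much as mannose can. That is the suspected reason why EDEM1 can still run high after long kifunensine treatment and deglycosylation. Your batches all begin at the mature N-terminus, so their signal sequences are gone. Go ahead with the usual interpretation. Kifunensine leaves mostly eight or nine mannoses per glycan, against about five in your reference, and each extra one adds 162 Da.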